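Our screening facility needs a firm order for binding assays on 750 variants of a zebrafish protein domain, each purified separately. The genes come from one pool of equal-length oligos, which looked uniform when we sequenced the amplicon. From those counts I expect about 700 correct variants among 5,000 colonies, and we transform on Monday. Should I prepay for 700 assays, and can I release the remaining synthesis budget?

Hold both decisions. Cloning can distort a uniform amplicon enough to leave you nearer half your variants. How often this happens is poorly established, so check Monday's transformation.

Sequence minimally amplified plasmids from spare plates carrying many times 5,000 colonies. Each variant's read share is p, or zero if undetected. Individually sequenced pilot colonies supply the clean, readable fraction u and the error-free fraction q. Sum 1 − (1 − u·p·q)^5000 across variants, and size the assay order from that total. Keep the synthesis money for replacing depleted variants, which further picking will rarely find.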